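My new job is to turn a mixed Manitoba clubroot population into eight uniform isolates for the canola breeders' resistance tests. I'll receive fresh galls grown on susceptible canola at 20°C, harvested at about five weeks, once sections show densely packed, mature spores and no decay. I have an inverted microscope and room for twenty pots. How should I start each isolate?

Most people would worry about unripe spores, but the sections will settle that before harvest.

What matters more is that the mixture comes already divided into small compartments. Offspring within any one may stem from very few founders, so taking them all can give numbers without much variety.

Here those compartments are root cells, probably with one dominant genotype apiece. If I reflexively reached for single spores, twenty pots would typically give me fewer than three isolates.

So I'll use one intact, washed cell per pot, which usually gives a nearly pure isolate and establishes most of the time. I'll digest chopped galls with 1% cellulase and 0.5% pectolyase for 90 minutes, rinse single cells free of stray spores, break each with beads, and inoculate three six-day-old seedlings. Five weeks later I'll sequence isolates and parent to at least 40×. The breeders get only those with about 1% mixed SNP calls or less.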